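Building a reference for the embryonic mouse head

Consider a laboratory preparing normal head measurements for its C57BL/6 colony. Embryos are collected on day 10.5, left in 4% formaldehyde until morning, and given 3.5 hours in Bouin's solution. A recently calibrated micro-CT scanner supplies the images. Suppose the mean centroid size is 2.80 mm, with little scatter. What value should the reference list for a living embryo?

Most workers would first add perhaps 15%, the middle of the conventional 10–20% shrinkage range, and list 3.2 mm. That is probably much too low. Expect Bouin's to reduce linear size by a good quarter, most likely through dehydration. An accurate scanner faithfully records the shrunken head.

The appropriate calculation divides by the proportion that survives the particular fixative. For this schedule, use 0.735, and write: "Estimated fresh centroid size is about 3.8 mm, from a measured 2.80 mm and a retained fraction of 0.735." Do not take a cube root. Centroid size is found by summing the squared distances from landmarks to their centroid and taking the square root, so it scales as a length.

This divisor has a narrow basis, and reports from different laboratories are inconsistent. Its use in three dimensions presumes similar contraction on all axes. It is only a first guess for other ages or schedules and should not be assumed for bony skulls. Test it whenever fresh material is available:

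1. Allocate littermates among the fixatives being considered, recording tail somite counts.
2. Take submerged photographs in one resting position before fixation, after fixation, and after the scan.
3. Digitize the same landmarks each time, and express mean centroid sizes as fractions of the fresh mean.
4. After superimposition and regression to remove somite stage, measure the Procrustes distance between each processed head and its fresh counterpart.
5. Repeat positioning and measurement for about ten embryos on separate days. Trust only effects larger than this error, remembering that fixation can alter how a specimen settles.

Bouin's also distorts shape, which division cannot recover. Overnight 4% formaldehyde with glutaraldehyde sacrifices only some 2–8% of size, but with 1% glutaraldehyde, heads may distort during scanning in air, possibly by sagging. For future collections, begin with 5% glutaraldehyde and an hour in iodinated contrast agent, and avoid merging raw sizes from different fixatives.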